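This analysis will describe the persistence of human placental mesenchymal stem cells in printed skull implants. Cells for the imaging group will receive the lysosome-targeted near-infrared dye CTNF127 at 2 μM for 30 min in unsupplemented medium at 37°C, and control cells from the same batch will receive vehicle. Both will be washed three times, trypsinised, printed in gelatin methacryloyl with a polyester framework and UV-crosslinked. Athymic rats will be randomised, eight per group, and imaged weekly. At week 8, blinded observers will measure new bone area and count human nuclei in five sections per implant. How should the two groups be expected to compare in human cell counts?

I first ask what separates these groups. They share a cell batch, washes, trypsinisation, printing, crosslinking and host strain, and I take the vehicle incubation to match the half hour in unsupplemented medium. Losses from those steps, and from residual immunity in athymic rats, should be common to both. Human nuclei are counted independently of the dye, so fading label or its uptake by rat macrophages will not change the count.

That leaves the dye itself. It concentrates in lysosomes, and I can imagine it damaging them and reducing survival. But 2 μM for 30 minutes followed by three washes is a mild, brief loading. To show above the usual variation between implants, it would probably need to remove roughly a third or more of the cells, and I see no reason to expect anything near that.

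I also wonder whether the light exposure truly cancels, since only labelled cells contain a potential photosensitiser. However, a near-infrared dye generally absorbs much less at crosslinking wavelengths than at its main peak, and weekly imaging delivers little light through the scalp. Any extra injury should be small beside the shared photoinitiator stress and poor early oxygen supply. A live/dead stain on spare crosslinked constructs would check this easily.

I expect similar human cell counts in the two groups at week 8, with no meaningful deficit from labelling, and similar new bone area too. Both counts may be well below the starting level. Treating each rat as the unit, eight per group can support the absence of a large dye effect, though not exclude a small one.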